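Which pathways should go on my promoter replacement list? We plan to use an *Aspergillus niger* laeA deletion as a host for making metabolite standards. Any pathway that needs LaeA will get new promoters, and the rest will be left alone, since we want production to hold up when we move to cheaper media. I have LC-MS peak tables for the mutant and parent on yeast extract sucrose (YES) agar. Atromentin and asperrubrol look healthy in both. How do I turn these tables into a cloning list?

Most people would rank the mutant-to-parent peak ratios and cross off everything near one. That would drop two pathways you probably need. YES bypasses the LaeA requirement for atromentin and asperrubrol, and for JBIR86 too, so production could vanish when you change media.

Before ordering primers, regrow both strains on Czapek yeast autolysate (CYA) agar, which exposes that requirement while retaining most metabolites. Give replicate plates a week at 25 °C in darkness. Extract three plugs from each using ethyl acetate, dichloromethane and methanol, evaporate, and take up in methanol for LC-MS.

Then sort the compounds. Anything the parent makes and the mutant loses on CYA is a cloning candidate, however good it looked on YES. Anything unchanged can do without LaeA on that medium. Anything missing from both strains is still untested.

Confirm candidates in a second deletion, and repeat at controlled pH if the cultures differ, because LaeA loss impairs acidification. The pattern comes from a single lineage, so also run your pair in the intended production medium before finalizing the list.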